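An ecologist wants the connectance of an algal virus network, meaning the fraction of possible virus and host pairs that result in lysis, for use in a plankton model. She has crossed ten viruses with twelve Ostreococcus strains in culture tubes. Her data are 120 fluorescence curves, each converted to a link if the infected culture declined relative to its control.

A recorded link requires lysis to occur and be visible under the assay conditions. Let B count pairs lysing in both liquid and soft agarose, L those lysing only in liquid, and P those lysing only in agarose.

Tubes give connectance (B + L)/120, whereas plates give (B + P)/120. Repeating tubes never reveals P. Limited evidence suggests P usually exceeds L, so tubes tend to give the sparser network.

Therefore, test every pair both ways with shared lysates, starters, light and temperature. Report both connectances, and run the model with each.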